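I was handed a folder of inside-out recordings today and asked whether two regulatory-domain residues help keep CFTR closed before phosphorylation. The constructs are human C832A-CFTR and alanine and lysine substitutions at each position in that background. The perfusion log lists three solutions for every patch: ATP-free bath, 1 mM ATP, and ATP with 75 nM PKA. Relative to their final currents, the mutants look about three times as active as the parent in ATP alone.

The usual first move is to express current before PKA as a fraction of current afterwards and compare constructs. Is there any reason for me not to?

Seeing threefold beside C832A makes me pause. When MTSET reaches that background's cytoplasmic face, current goes up two- to threefold, with or without kinase, while 50 µM MTSES largely and irreversibly shuts it down. In a labeling experiment, a wash-resistant tripling would tell me nothing, and I would expect a responsive site to give more like ten- to twentyfold. Not every lab finds the same, so I would test the parent myself before any such work.

But these patches never saw a thiol reagent. The differences come from substitutions, and every construct shares C832A. The ordinary comparison stands.

I'll subtract the ATP-free current, calculate I(ATP)/I(ATP plus PKA) for each patch to cancel channel number, and test each mutant against the parent, allowing for four comparisons. A reliably higher fraction with alanine would support an inhibitory role for the native side chain. I won't attribute a lysine effect to charge without further evidence.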